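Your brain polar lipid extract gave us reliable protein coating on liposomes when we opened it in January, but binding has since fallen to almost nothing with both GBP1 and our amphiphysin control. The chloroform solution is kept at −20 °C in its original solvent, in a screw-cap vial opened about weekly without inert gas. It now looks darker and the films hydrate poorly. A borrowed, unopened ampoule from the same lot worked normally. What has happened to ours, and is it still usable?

Your lipid has most likely oxidised, and I wouldn't use it for further experiments. Darkening and poor hydration are typical of degraded lipid, and the normal result with an unopened ampoule from the same lot points to your vial rather than the proteins or the batch.

Brain extract is rich in polyunsaturated chains, which react with the oxygen admitted at each opening. The products then react with the amines of PE and PS, producing a brown colour and changing the surface your proteins bind. Opening the vial cold can add condensation and promote hydrolysis, while ageing chloroform can form acid that speeds the damage. Neither drying it down nor adding antioxidant will reverse this, so dispose of it as halogenated waste.

You don't need more testing, but for a record, run old and fresh material on silica TLC in chloroform, methanol and water at 65:25:4. Streaking, material at the origin or extra slow spots would support degradation.

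Let the replacement ampoule reach room temperature before opening, then divide it into single-use portions, typically 1 to 2 mg, using a glass syringe. Use amber glass vials with PTFE-lined caps, flush with argon or nitrogen, and store at −20 °C, aiming to use them within about three months. Use fresh, stabilised chloroform for any dilution and avoid plastic. If you have no inert gas, small sealed ampoules are the better purchase. Keep hydrated liposomes at 4 °C and use them within a few days.

Run your amphiphysin control with each preparation and record the fraction bound, so that any decline shows early. If your experiments allow it, a defined DOPC/DOPS mixture resists oxidation much better, though you would need to validate it with both proteins.

Finally, revisit the results from the weeks before binding failed. The deterioration was probably gradual, so repeat any weak binding results or comparisons between dates with fresh lipid.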